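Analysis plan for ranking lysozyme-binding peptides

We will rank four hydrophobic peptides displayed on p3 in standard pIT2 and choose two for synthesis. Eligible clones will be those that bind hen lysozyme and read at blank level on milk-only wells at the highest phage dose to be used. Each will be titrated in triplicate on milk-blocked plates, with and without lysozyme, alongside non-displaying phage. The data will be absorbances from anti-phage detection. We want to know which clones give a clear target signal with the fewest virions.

All four clones will be analysed in their existing vector. The 27-residue His/myc linker in pIT2 becomes a concern when a hydrophobic peptide gives substantial signal on milk alone while non-displaying phage do not. Such a peptide should be moved to a three-alanine spacer before it is judged. Our eligible clones bind target and leave milk-only wells at blank level, so there is no such background to remove.

The analysis will proceed as follows.

1. We will measure virion concentration by the same method for every preparation and start each dilution series at the same number of particles.
2. We will subtract the appropriate no-phage blank from each reading, then calculate the mean and standard deviation of each triplicate.
3. We will inspect the non-displaying control. A plate on which it reads high will be repeated after checking blocking, washing, phage dose and detection.
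4. We will plot lysozyme and milk-only signals separately against the logarithm of virion concentration, so that both remain visible.
5. At each dilution, we will calculate net binding as the mean lysozyme signal minus the mean milk-only signal, omitting readings beyond the reader's linear range.
6. We will choose one net absorbance within the rising part of all four curves and interpolate the virion concentration each clone needs to reach it. Lower concentrations will rank higher.
7. We will repeat the titration with independent phage preparations and treat clones that exchange places as tied.

The ranking will describe apparent binding by phage. It will not be reported as affinity, because display levels can differ between clones. We will retain the standard linker and send the two highest-ranked peptides for synthesis, breaking any tie by predicted solubility.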